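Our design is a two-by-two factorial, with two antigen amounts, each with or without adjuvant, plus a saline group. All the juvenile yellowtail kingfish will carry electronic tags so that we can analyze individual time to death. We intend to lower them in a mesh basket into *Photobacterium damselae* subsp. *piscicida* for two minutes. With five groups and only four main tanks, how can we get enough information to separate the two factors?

The usual approach is to dip undamaged fish and strengthen the bath until enough controls die. In kingfish, brief exposure produces sparse, inconsistent deaths even at 10⁷ CFU/mL, and a survival model draws its power from deaths.

Instead, obtain approval to nick each tail once, 1–2 mm with a scalpel under anesthesia, just before lowering the basket. This opening makes mortality dose-dependent. Keep the operator blinded, and let tag wounds heal for two to three weeks so that they add no second route.

The nick has had little validation, so try it three weeks beforehand on unvaccinated cohort mates alongside intact fish. Test 10⁴, 10⁵, 10⁶ and 10⁷ CFU/mL, using about 20 fish per level in two tanks, and take the level giving 60–80% mortality.

Put all five groups equally into every tank and stratify your model by tank. Uninjured fish seldom acquire the infection from neighbors. Check nicked fish by keeping some, bathed in sterile seawater, in both communal and isolated water. Euthanize moribund fish and count them as events. Benefits confined to the skin may go undetected.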